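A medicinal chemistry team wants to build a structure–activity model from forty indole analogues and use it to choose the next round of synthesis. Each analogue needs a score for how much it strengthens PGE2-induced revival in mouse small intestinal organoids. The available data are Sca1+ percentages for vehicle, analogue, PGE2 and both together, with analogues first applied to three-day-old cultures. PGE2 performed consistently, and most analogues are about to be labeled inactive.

Consider what produces each percentage when dosing starts at culture age t. Vehicle gives a background B(t). The analogue gives B(t) + A(t), PGE2 gives B(t) + P(t), and the pair gives B(t) + A(t) + P(t) + I(t). For wells of equal age, the desired interaction is therefore:

I(t) = (both − PGE2) − (analogue − vehicle).

The background cancels, so there is no need to wait for it to settle.

Now suppose that an analogue sustains active YAP but cannot initiate it. Its interaction depends on the activity present when it arrives. Spontaneous YAP activity lasts roughly 72 hours after plating, so I(1) can be positive while I(3) is zero. P(t) stays positive at both ages and cannot expose the loss. The model would then learn that useful structures are inactive.

It follows that the team should rescore with analogues added on Day 1, refreshed with or without PGE2 on Day 2, and read on Day 3. They should calculate I for each biological replicate and include 500 µM melatonin as a reference enhancer. The sustaining mechanism is inferred from that compound alone, so they should check representative analogues at both ages with equal exposures.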